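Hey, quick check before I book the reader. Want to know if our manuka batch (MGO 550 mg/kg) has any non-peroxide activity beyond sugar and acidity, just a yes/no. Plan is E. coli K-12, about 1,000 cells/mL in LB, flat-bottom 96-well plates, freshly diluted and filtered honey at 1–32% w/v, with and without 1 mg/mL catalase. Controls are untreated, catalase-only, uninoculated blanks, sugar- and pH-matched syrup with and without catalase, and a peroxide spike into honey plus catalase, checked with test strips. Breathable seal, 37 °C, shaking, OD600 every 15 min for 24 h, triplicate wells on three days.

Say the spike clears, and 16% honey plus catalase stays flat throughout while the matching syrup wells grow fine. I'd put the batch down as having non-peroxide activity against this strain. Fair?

Honey can suppress growth through sugar, acidity, peroxide or other constituents, so the question is whether the first three are adequately excluded. Syrup matched for sugar and pH addresses the first two. If it supports growth with catalase present, neither those stresses nor the enzyme preparation readily explains flat honey wells.

Peroxide needs more thought, because diluted honey can generate it continuously through glucose oxidase, and catalase might work less well in honey than in buffer. However, the spike is tested in honey itself, and 1 mg/mL is a generous amount of enzyme. Methylglyoxal could gradually modify catalase, but it also tends to impair glucose oxidase, and manuka typically generates little peroxide. Enough catalase loss to explain complete inhibition from the outset is unlikely.

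Optical density works best in clear, stable medium, whereas honey adds colour and can darken. Filtration, blanks and continuous readings make it unlikely that this background would conceal a full growth curve. The small inoculum, roughly 100 to 200 cells in a typical well, is also far below that of standard susceptibility testing. It may lower the inhibitory concentration and would matter for comparing potency, but the syrup wells receive the same number, and chance failure to inoculate is negligible. A flat trace cannot distinguish killing from prolonged arrest, yet either counts as activity.

The result would also be chemically plausible. At 16% w/v, this batch supplies roughly 88 mg/L methylglyoxal, or about 1.2 mM, which could reasonably inhibit a sparse E. coli culture. Reaction with LB components would tend to weaken that effect. Other constituents might contribute, but the proposed claim does not name an agent.

The remaining risk of a false positive is low, and no concern warrants a change, so go ahead as planned. If the spike clears and the wells behave as described, the batch can be recorded with good confidence as having non-peroxide activity against this strain under these conditions.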